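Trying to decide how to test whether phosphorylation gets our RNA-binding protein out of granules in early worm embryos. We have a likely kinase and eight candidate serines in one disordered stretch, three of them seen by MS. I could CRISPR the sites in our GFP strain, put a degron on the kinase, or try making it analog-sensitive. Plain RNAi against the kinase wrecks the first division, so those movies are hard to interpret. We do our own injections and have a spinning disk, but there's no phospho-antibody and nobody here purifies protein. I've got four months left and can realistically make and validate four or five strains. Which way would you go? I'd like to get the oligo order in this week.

I'd CRISPR the sites in your GFP strain, since that tests the substrate while sparing the kinase's other jobs. Order for four strains:

- Make 8A, because MS can miss sites. It should persist in granules.
- Make 3A at the MS sites in the same round. Eight substitutions might weaken granule binding and hide a release defect, so a normal 8A alone can't rule out your model. Suspect this if only 3A persists.
- Make 8E alongside them, and 3E if you manage a fifth strain. They should be more diffuse, though mimics can fail.
- Try the analog-sensitive kinase for acute inhibition, checking viability without drug first. You'll need perm-1 RNAi to get inhibitor in.

Skip the degron, which will probably reproduce the RNAi defect. Use two flanking guides and recoded repair templates with 35-base arms and a diagnostic restriction site. Keep heterozygotes in case of maternal lethality, and compare granule-to-cytoplasm intensity at matched stages, checking total GFP too.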